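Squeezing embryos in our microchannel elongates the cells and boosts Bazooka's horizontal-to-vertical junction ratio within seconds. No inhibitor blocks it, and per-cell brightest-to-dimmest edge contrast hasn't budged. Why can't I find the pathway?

There probably isn't a pathway. A change within seconds, resistant to inhibitors and with no change in per-cell contrast, most likely means that cell shape is altering your score while Bazooka stays on the same junctions.

These are the causes I'd consider, likeliest first.

1. Junctions are changing angle bins. Elongation rotates edges towards the stretch axis, so already bright edges can become "horizontal" and raise the ratio without recruiting anything. Track individual junctions and keep their original labels throughout. If the increase disappears, you have your explanation.

2. The score depends on edge length. Summed intensity favours long edges, while short edges are dominated by signal from their vertices. Use background-subtracted mean intensity along each junction, trimming two or three pixels from each end.

3. Compression is changing the optics. Flattening can tilt junctions or shift the Bazooka belt relative to your focal plane. Take stacks at about 0.5 µm steps, project around the belt and normalise to a uniform membrane marker. If that marker's ratio also rises, the effect isn't specific to Bazooka.

The quickest test needs no new embryos. Take your unsqueezed segmentation, digitally stretch it by the measured strain while keeping each edge's mean intensity fixed, and recalculate the ratio. If that reproduces the rise, geometry is sufficient. At the next session, also squeeze and release, since a geometric effect should follow cell shape in both directions without a lag.

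For future measurements, report polarity strength and angle separately. Fit each cell's mean junction intensities against junction angle with I(θ) = m + a·cos2θ + b·sin2θ, and calculate the amplitude, √(a² + b²), before averaging cells, so that differently oriented cells don't cancel. Alternatively, the PCA method in QuantifyPolarity is designed to be relatively insensitive to elongation. I'd check either on your stretched control too.

Whether force also recruits protein is unsettled and may vary between tissues. To look for a real mechanical response, hold the squeeze for 10 to 20 minutes, image every 15 to 30 seconds and compare tracked junctions, amplitude and its rate of change with stage-matched, unsqueezed embryos. Keep the channel oxygenated, since hypoxia can itself disturb the tissue. I'd only return to inhibitors if Bazooka keeps changing after cell shape has settled.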